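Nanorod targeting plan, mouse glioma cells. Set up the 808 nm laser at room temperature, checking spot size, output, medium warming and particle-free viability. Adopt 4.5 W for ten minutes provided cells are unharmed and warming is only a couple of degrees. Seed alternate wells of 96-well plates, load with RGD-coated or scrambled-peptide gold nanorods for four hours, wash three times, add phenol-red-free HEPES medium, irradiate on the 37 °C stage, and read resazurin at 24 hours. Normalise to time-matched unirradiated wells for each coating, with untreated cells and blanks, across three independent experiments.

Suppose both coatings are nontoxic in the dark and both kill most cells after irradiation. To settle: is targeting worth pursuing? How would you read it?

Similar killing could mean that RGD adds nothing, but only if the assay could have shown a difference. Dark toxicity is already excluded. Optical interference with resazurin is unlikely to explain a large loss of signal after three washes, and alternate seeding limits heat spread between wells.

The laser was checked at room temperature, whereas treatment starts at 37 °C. Does the safety check carry over? Cells on the bench sit roughly twenty degrees below damaging temperatures, while those on the stage have only a few degrees to spare. A two-degree rise would still seem tolerable, but that reading describes the bulk medium and may not describe the cells under the beam. The assay's controls are all unirradiated, so none tests the assumption.

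Calculation goes no further than that. It has been found experimentally that a power harmless at room temperature can kill particle-free cells at 37 °C, even when the medium barely warms on the bench. The tolerable power can be several times lower. The reason is unknown and the evidence is narrow, so the limit has to be measured on this apparatus. If the light itself is lethal, both coatings will look alike however well RGD targets.

The killing cannot yet be attributed to nanorods, and targeting remains open. Irradiate particle-free cells at 37 °C for ten minutes at 0, 0.5, 1, 1.5, 2 and 2.5 W, and pick a setting below the first fall in 24-hour viability. Repeat the coating comparison there, including laser-only wells, and judge RGD only when those wells stay healthy.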